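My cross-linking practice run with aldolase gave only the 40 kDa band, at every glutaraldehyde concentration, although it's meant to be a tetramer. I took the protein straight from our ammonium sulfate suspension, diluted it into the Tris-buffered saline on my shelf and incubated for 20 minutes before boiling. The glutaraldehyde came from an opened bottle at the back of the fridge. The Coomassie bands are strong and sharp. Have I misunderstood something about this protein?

You have the protein right: aldolase is a tetramer of about 160 kDa. The likely culprit is the Tris, whose primary amine consumes glutaraldehyde and is routinely used to quench it. Ammonium carried over from the suspension does the same. Without cross-links, the tetramer falls apart in SDS and gives exactly the sharp 40 kDa band you saw.

For the next run, I would do the following.

1. Spin down a little suspension, discard the supernatant and dissolve the pellet in 20 mM HEPES, 150 mM NaCl, pH 7.5, or in PBS. Pass it through a desalting column or dialyse it into the same buffer, because dilution alone leaves plenty of ammonium.

2. Adjust the protein to about 0.2 to 0.5 mg/mL, which is enough for Coomassie while limiting links between separate tetramers.

3. Use fresh glutaraldehyde if you can, ideally an EM-grade ampoule, diluted just before use in the hood. Old stock polymerises and becomes unreliable, so your bottle is the second suspect.

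4. Try 0, 0.005, 0.01, 0.05 and 0.1% final glutaraldehyde for 15 minutes at room temperature.

5. Quench with Tris, pH 8, at 100 mM for 15 minutes, then heat in sample buffer and run about 5 µg per lane on a 4 to 12% gel.

You should see bands near 40, 80, 120 and 160 kDa, shifting towards the tetramer as the dose rises. They will be fuzzier than the untreated monomer, which is normal. Material stuck in the well means you should reduce the cross-linker, time or protein concentration.

To identify the cause on the same gel, include two extra 0.05% reactions, one using the old bottle and one with 50 mM Tris added beforehand. If even fresh reagent in clean buffer gives only monomer, try BS3 at 0.5 to 2 mM for 30 minutes, and check by size exclusion that your aldolase is still tetrameric.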